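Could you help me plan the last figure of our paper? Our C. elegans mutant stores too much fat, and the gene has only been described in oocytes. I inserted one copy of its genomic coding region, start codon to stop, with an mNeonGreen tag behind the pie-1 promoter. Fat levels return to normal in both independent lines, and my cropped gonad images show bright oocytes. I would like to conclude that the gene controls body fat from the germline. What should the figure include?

Your start-to-stop fragment includes the native introns, so the promoter may not be the only thing directing expression. Such constructs can also be active in the intestine, possibly through intronic GATA-factor sites. That cause is unproven, but the intestine stores fat, so expression there could explain your rescue.

First, scan both intron strands for those sites, remembering that short motifs often occur by chance.

Next, image entire worms, adding a long exposure. Subtract the mean intestinal intensity of age-matched untagged animals taken at identical settings. Don't label the glow autofluorescence if the remainder exceeds control variation, is confined to the tag's channel and recurs in both lines. Transgene RNA in the gut would indicate local production.

The most important panel is rescue without gut expression. Rebuild from cDNA with synthetic introns at the same locus, verify that oocyte signal remains and gut signal is absent, and measure fat again. Persistent rescue supports germline action. If gut signal survives, examine the promoter, untranslated regions and insertion site before drawing that conclusion.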